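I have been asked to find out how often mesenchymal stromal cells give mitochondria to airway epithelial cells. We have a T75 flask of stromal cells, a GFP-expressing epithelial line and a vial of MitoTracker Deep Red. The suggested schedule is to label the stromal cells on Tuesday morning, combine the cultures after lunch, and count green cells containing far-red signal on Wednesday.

I need to move the staining to Monday. Rinsing clears dye outside the donors, but they keep releasing it from within. That would light up the epithelial cells' own mitochondria, and I would count it as transfer.

I'll stain the attached donors with 100 nM dye in complete medium for 20 minutes at 37°C, rinse with PBS, and wash five times with growth medium. Then comes the step that matters most, which is 24 hours in dye-free medium. On Tuesday I'll discard that medium, rinse, trypsinize, neutralize, wash the pellet twice and mix the cells 1:1.

Will a day be enough? The evidence covers one dye and few cell types, so I'll also put stained donors above recipients in a 0.4 µm insert for the whole assay. Those recipients should look like ones kept beneath unstained donors.

Dye could still cross at cell contacts, so I'll look for discrete labeled mitochondria in confocal stacks and confirm any key finding with a mitochondrially targeted fluorescent protein.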